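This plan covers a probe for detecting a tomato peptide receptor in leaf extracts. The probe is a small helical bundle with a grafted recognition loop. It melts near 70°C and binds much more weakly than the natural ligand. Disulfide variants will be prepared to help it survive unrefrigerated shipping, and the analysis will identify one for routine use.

Affinity and off-rate, measured beside the parent for every monomeric variant, will decide the choice. Candidates will span a graft junction, a loop-to-helix link and, crucially, a scaffold-only link between the far ends of the helices carrying the loop. No site will be presumed neutral for binding. Even thermostable helices can splay, and closing their distant ends may realign the loop, improving affinity upward of tenfold and surpassing nearer bonds. Ranking by melting temperature could miss this. How often remote sites win is unknown, so each variant gets its own full titration.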